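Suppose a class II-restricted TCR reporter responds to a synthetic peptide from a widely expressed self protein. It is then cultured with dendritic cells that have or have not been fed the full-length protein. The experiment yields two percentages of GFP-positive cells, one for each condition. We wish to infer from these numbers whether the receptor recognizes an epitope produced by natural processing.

Begin with the sources of GFP. Let T be activity independent of HLA, E the response to peptides the presenters already display, and A the extra response to added protein. As an approximation below saturation, the unloaded signal is U = T + E, and the loaded signal is L = T + E + A. Therefore:

L/U = 1 + A/(T + E).

Presenters that make the protein may display its epitope unaided. E is then large, and the ratio approaches one precisely because the receptor is autoreactive. Saturation worsens this by shrinking A. The procedure follows from needing to measure E and to expose A.

1. To measure E, treat unloaded presenters with HLA-blocking antibody or isotype, each at 10 µg/mL. The isotype signal minus the blocked signal estimates E. Reporters cultured alone reveal the tonic part of T.
2. To reduce E, also use monocytes or blood mononuclear cells from the same matched donor. They are less sensitive, but may leave room for a rise.
3. To increase A, preincubate protein for an hour with high-titer patient IgG, for final concentrations of 2 and 20 µg/mL respectively. Load dendritic cells during overnight LPS maturation. Include free protein, patient IgG alone, protein with healthy IgG, and cognate peptide as controls.
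4. Culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells. Estimate A as L − U, and apply the same antibody pair to loaded wells.
5. Set thresholds from replicate scatter and an irrelevant TCR.

A blockable A indicates recognition of added protein. A large E means the receptor should be kept and A read on the quieter cells. A peptide-only response suggests poor processing only when baselines are low and the complexes activate another reporter.

Nothing in this algebra identifies the peptide behind E, and how often E is large remains unknown. Alloreactivity or cross-reactivity could also produce it, so test donors sharing only the restricting allele and knock down the protein before assigning its origin.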